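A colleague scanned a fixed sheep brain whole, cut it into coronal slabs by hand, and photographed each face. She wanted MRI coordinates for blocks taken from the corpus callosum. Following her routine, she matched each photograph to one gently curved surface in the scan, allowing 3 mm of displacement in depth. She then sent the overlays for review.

These fits need repeating. The hemispheres probably slide lengthwise as the fissure opens or closes, creating a depth step that one smooth surface cannot follow. Register each photograph twice, once per 3D hemisphere mask. End each run by optimizing sparse in-plane and depth displacements together. Loosen the 3 mm limit, since human tissue can shift about twice that. Blend as T = wT_left + (1 − w)T_right, with w falling smoothly from one to zero across the callosum. Blending has only visual support, so check independent landmarks in the sheep.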